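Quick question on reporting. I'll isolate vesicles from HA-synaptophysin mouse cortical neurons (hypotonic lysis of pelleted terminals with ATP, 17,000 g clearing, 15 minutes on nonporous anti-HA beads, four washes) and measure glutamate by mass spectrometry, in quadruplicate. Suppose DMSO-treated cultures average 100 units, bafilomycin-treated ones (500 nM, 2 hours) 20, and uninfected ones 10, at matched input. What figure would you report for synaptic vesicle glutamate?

I see two possible subtractions, and they answer different questions. The uninfected cultures measure what the beads collect without the tag, so 100 minus 10 gives 90 units of specifically captured glutamate. Bafilomycin measures how much depends on the proton pump, so 100 minus 20 gives 80 units lost on treatment.

Could that glutamate sit in other organelles? Endosomes and lysosomes share the pump, so bafilomycin sensitivity alone cannot identify a synaptic vesicle, and some tagged synaptophysin will pass through endosomes. To change the answer materially, however, those compartments would have to survive hypotonic lysis, remain after the 17,000 g spin, bind in a tag-dependent way and hold a sizeable share of the glutamate. Synaptic vesicles are abundant in terminals and concentrate glutamate to roughly 100 mM, so a small admixture of other organelles should contribute little. Mitochondria contain glutamate, but should mostly pellet, and would not explain its loss with bafilomycin. I would not discount the figure for this.

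I also wonder whether the 10 units remaining above background after treatment should be excluded. Blocking the pump prevents refilling, but existing contents must still leak out or be released, and two hours need not empty every vesicle. That makes the treated sample an imperfect blank. Even if the whole remainder were nonvesicular, the estimate would move only from 90 to 80.

I would report 90 units of background-corrected synaptic vesicle glutamate at matched input, and add that bafilomycin reduced it to 10, meaning that 80 units, or about 89%, were bafilomycin-sensitive. I would show all three raw means alongside it and describe the figure as glutamate recovered in isolated vesicles, since capture and retention will be incomplete.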